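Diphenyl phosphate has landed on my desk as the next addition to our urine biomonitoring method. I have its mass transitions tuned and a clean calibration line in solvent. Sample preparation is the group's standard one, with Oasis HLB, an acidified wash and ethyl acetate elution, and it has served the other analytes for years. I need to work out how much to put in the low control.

My solvent curve says nothing about how much gets off the cartridge. This is a strong acid, and HLB used this way can lose some acids almost entirely even when the rest of a panel is fine. Allowing for a modest loss could leave my low control invisible, and raising it would do nothing for participants' samples.

So I will put Bond Elut Plexa beside HLB first. Each gets unspiked pool, triplicates spiked before loading and triplicates spiked after elution. Urine often contains diphenyl phosphate already, so I will use the deuterated form. My recovery is 100 times the early-spike area divided by the late-spike area.

I expect Plexa to do better, though there is too little evidence to rely on that. It can also be much worse for polar neutrals, so all our existing analytes go in too. Saving the load and wash fractions, plus a follow-up methanol elution, should tell me whether anything escaped early or stayed bound.

Only after choosing the extraction will I set the control, allowing for both measured recovery and ion suppression.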